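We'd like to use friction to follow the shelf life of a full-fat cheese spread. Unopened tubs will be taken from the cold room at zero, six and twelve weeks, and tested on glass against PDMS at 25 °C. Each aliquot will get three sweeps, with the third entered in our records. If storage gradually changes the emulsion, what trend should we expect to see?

You are looking for a slow structural change with a test that can cause a fast one. If the test pushes every specimen towards a similar final state, readings taken late may retain little of the history you care about.

By the third sweep, a full-fat spread has probably shed coalesced fat onto the surfaces, and its boundary friction tends to be lower. Young and old tubs might then look alike, and you would infer that nothing had changed in storage. Ageing could also alter how readily the emulsion breaks, creating a trend that you would misread as a change in the intact spread. These effects of storage are suspicions, and I can't predict the true direction.

You can settle it with the same runs. At every time point, load fresh aliquots, keep warming and resting times identical, and avoid any sliding before recording. Enter the mean first sweep as that age's Stribeck curve, with its standard deviation across aliquots. Keep separate means for sweeps two and three, and track the fractional fall in peak friction, (μ₁ − μ₃)/μ₁, against age. The first sweeps should show whether the stored product's lubrication changes, and the fall should show whether its shear stability does.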